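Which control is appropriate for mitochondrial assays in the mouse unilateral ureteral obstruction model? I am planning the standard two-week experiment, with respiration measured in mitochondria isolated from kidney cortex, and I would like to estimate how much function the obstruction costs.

Most people reach for the opposite kidney, but its mitochondria lose about half their ADP-stimulated respiration on succinate, even while some other measures look normal. This is established in male BALB/c mice at day 14, so check yours. Comparing sides cancels shared damage, and matching values cannot demonstrate health.

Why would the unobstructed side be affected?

The cause is unknown. Circulating signals might alter its mitochondria, or they might survive isolation less well. Either way, use time-matched, sham-operated mice as your reference, and test both kidneys against them for every endpoint.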